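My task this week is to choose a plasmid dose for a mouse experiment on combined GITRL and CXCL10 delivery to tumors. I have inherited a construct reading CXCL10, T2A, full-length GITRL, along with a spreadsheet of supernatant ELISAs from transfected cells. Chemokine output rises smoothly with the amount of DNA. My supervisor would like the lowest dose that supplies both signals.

These numbers arise when the first protein is translated and exported, whatever happens to the second. GITRL is a type II protein, and behind a secreted partner it could be almost missing from the surface at every dose. I can't choose yet. I'll build GITRL, T2A, CXCL10, accepting the tail on GITRL. Since I'm borrowing a lesson from just one other pair, I'll check both orders against separate plasmids by surface flow cytometry and ELISA. Then I'll titrate a construct that delivers both proteins.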